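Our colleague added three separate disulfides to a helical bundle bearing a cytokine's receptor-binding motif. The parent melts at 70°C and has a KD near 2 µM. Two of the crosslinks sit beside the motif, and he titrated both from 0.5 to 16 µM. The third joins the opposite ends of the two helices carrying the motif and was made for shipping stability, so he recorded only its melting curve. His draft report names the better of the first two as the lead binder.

Naming a lead now could discard the tightest binder, and assigning the parent's KD to the shipping variant could understate its affinity more than tenfold. Melting reports on folding, whereas binding depends on the fraction f that presents the motif correctly, approximately as apparent KD = intrinsic KD / f. Pulling together the remote ends of two rigid helices may raise f more than a bond beside the motif does. That explanation is inferred from little evidence, but he already has the protein needed to test the site.

He should first rule out disulfide-linked dimers on a nonreducing gel. He should then run all three variants and the parent together, scouting from 5 nM to 50 µM. His present series would be nearly saturated throughout for a binder in the tens of nanomolar. Each protein next needs its own twofold series centered on its estimated KD, with time for slow dissociation.

The report should rank them by affinity and off-rate. If the shipping variant comes out far ahead as a clean monomer, he should regard that as plausible.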